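A chemist tagging ketones in natural organic matter would assume that surplus reagent is at worst wasted. Yet conversion to amines with ammonium acetate and cyanoborohydride peaks at a middling dose, and a large excess labels almost as poorly as too little. Nobody knows why. The general point is that a poor yield cannot tell you which side of the optimum you are on.

Exercise.

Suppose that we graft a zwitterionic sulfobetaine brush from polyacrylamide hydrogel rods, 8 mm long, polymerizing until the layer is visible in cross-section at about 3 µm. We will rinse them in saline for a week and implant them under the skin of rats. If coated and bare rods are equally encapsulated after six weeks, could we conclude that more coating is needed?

Solution. Only one setting is tested, and it is already high, so failure could mean overshoot as easily as shortfall. Chain length corresponds to reagent dose, and freedom from capsule to labelling yield, although no mechanism is shared. Growing more could take us further from the best coating.

The specific warning comes from phosphorylcholine brushes on poly(vinyl alcohol) in mice. Grown to micrometres, they wet perfectly but can cause much worse fibrosis than bare gel, probably through roughness. Held to about ten units, they stay smooth and can prevent encapsulation with little change in contact angle. For our polymer and site this is a suspicion, which needs testing.

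Prepare a second batch with one sacrificial initiator molecule in solution per ten monomers. Confirm grafting by surface sulfur, and measure roughness on all rods with identical profilometer settings. Then implant short-brush, thick-brush and bare rods together. If overgrowth is responsible, the short brush should be smoother than the thick one and attract less capsule.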